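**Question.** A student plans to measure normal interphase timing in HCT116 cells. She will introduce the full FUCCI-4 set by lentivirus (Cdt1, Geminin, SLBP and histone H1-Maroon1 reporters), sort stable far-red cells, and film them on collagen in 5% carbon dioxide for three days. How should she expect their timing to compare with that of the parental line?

**Model answer.** All her measurements will come from cells with a label built into the material they must replicate. Labels that touch a working structure can alter its function while the cells still look healthy. For example, strongly expressed slow calcium indicators can make certain mouse neurons overexcitable, changing the activity they were meant to record.

Her counterpart is the tagged linker histone, and the sort guarantees that her cells express it. Stable lentiviral H1-Maroon1 can impair U2OS proliferation, possibly by disturbing chromatin. That evidence is limited and does not establish harm in HCT116. She should suspect longer cycles, which she might mistake for normal, but cannot predict a size.

She should delete H1-Maroon1 before packaging, because the other three reporters resolve G1, S and G2, and select each vector with a separate antibiotic. Her G1 gate should omit the cells brightest for both Cdt1 and SLBP, which in U2OS are often quiescent or senescent. Growth curves of parental, three-reporter and four-reporter cells would settle whether the fusion slows HCT116.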